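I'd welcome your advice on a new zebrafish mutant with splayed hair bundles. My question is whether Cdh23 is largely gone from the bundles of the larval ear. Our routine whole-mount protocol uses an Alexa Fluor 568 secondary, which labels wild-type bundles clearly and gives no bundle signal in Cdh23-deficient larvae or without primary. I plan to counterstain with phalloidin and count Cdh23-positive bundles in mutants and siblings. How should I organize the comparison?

Your routine stain suits this question. A conjugated secondary misleads when the compartment of interest lies below its detection limit in wild type. That happens with Cdh23 in the cell bodies of these same hair cells. They look empty in normal larvae, so a reduction in mutants stays hidden until you use a biotinylated secondary, avidin-biotin-peroxidase complex and fluorescent tyramide. You, however, are asking about bundles, where your wild-type signal is clear and your controls show it to be specific. A marked loss there will be visible.

1. Collect mutants and wild-type siblings at the same age. Include Cdh23-deficient larvae, and set aside some wild types to receive no primary.
2. Fix, permeabilize and block all groups by your existing protocol, using the same solutions and timings.
3. Incubate with anti-Cdh23 at your established dilution, leaving the no-primary group in block, and wash as usual.
4. Apply the Alexa Fluor 568 secondary, with phalloidin in a well-separated color. Wash and mount the larvae in a consistent orientation.
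5. Set the microscope so that wild-type bundles are bright without saturating. Image the same sensory patch in every group with those settings, and confirm that both controls lack bundle label in this run.
6. Locate bundles in the phalloidin channel, then score each for Cdh23. This keeps you from confusing a missing bundle with an unlabelled one.
7. For each larva, divide the number of labelled bundles by the number examined, and compare those fractions between genotypes.

Limit your conclusion to bundle staining. Dark cell bodies in these images say nothing about whether that pool has changed, and a loss of bundle label would not by itself tell you whether production, delivery or retention had failed.

Amplification would add steps that your question does not require. Go ahead with the conjugated secondary.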